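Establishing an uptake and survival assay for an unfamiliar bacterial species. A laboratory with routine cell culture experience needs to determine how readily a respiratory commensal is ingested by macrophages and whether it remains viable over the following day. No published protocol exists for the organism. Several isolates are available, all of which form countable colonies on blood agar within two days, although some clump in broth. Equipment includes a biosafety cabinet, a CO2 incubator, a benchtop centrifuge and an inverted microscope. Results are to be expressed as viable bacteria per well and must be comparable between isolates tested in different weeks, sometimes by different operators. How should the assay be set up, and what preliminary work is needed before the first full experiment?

Use an antibiotic protection assay: let macrophages ingest the bacteria, kill those left outside, then lyse and plate at intervals. The essential preliminary is proving that the killing step works for every isolate, because extracellular survivors look like uptake.

Measure gentamicin MICs, then test killing of the full inoculum in assay medium, starting with 100 µg/mL for 30, 60 and 120 minutes and increasing toward 1 mg/mL if needed. Aim for no colonies from the whole washed sample, since even 0.01% survival can rival the signal when uptake is low. If this fails, try another poorly penetrating antibiotic, such as polymyxin B for Gram-negatives, or measure uptake by inside/outside staining on a borrowed fluorescence microscope. Check that each isolate tolerates ten minutes in 0.1% Triton X-100, with saponin or water as alternatives. Calibrate optical density against colony counts for each isolate at a fixed culture age. For clumping isolates, suspend plate growth, vortex with glass beads, let aggregates settle and use the upper suspension after checking it microscopically.

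For the pilot, seed 2 × 10^5 macrophages per well overnight in antibiotic-free medium in 24-well plates. J774A.1 cells are convenient, while differentiated THP-1 cells suit questions about human hosts. Infect triplicate wells at ten bacteria per cell, plate the inoculum, centrifuge at 300 × g for five minutes and incubate for an hour at 37 °C. Wash, apply the validated kill, wash three times and lyse the first set to measure uptake. Keep the rest in the lowest antibiotic concentration that prevents extracellular growth, since prolonged high doses reach intracellular bacteria. Wash and harvest at 4 and 24 hours.

Include uninfected wells, cell-free wells and a cytochalasin D control (about 2 µM) to block ingestion. Count viable macrophages in parallel wells at each harvest, because cell loss mimics bacterial killing. If any isolate damages the cells, try omitting the spin for all of them.

Report CFU per well, with uptake as a percentage of the measured inoculum and survival relative to the first harvest. For comparability, fix the serum lot, passage range and timings, include one reference isolate in every run, and test each isolate on three separate days.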